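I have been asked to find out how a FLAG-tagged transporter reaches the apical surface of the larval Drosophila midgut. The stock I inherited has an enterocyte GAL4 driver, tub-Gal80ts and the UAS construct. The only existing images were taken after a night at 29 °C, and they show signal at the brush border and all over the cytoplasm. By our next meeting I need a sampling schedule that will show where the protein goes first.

My instinct is to begin sampling at eight hours, since good expression takes all night. But detection can come much earlier than strong expression, and by eight hours the first molecules may have finished their journey. With Notch in wing discs, two hours of release can be enough to label lone cells, with the protein still in the endoplasmic reticulum. That would be an ideal starting point for a chase.

I will raise larvae at 18 °C, warm them to 29 °C for two hours and fix some immediately. The rest will go back to 18 °C for one, two or four hours. I must not discard a gut because it looks dark at low power. I will hunt for individual positive cells in full-depth stacks, with unwarmed siblings as a background control. Dots around the nucleus need Calnexin staining before I name them, and later samples will get Golgin84, Rab5 and Rab7.

I have no evidence that this driver or transporter behaves similarly, so I will run a pilot, warming longer if nothing shows and more briefly if labelled cells adjoin.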